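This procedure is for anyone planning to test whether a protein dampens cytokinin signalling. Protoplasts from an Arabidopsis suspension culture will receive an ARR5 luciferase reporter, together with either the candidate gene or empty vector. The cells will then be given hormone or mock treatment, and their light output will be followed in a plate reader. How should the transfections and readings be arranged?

1. Begin reading about six hours after transfection. An overnight rest raises basal light and severely weakens induction. If accumulated luciferase is to blame, the early start works by limiting that build-up.

2. Prepare 3 µg of reporter both alone and with 0.5–2 µg of ARR2 plasmid, balancing total DNA with empty vector. B-type regulators are limiting, so the reporter alone responds weakly. ARR2 enlarges the response roughly sevenfold or more.

3. Put every candidate into both mixtures, since added ARR2 conceals inhibition by ARR4, ARR7 and ARR15. Include wild-type ARR22, which inhibits in both, and its inactive, non-phosphorylatable form.

4. At six hours, supply 200 µM D-luciferin and read at five-minute intervals. Add 1 µM trans-zeatin or mock an hour later, and continue for ten hours.

5. Calculate treated area minus mock area. Without ARR2, this small difference can miss inhibition, so inspect the curves and total areas too.

6. Keep any candidate that inhibits in either mixture, even if its ARR2 wells look unaffected.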